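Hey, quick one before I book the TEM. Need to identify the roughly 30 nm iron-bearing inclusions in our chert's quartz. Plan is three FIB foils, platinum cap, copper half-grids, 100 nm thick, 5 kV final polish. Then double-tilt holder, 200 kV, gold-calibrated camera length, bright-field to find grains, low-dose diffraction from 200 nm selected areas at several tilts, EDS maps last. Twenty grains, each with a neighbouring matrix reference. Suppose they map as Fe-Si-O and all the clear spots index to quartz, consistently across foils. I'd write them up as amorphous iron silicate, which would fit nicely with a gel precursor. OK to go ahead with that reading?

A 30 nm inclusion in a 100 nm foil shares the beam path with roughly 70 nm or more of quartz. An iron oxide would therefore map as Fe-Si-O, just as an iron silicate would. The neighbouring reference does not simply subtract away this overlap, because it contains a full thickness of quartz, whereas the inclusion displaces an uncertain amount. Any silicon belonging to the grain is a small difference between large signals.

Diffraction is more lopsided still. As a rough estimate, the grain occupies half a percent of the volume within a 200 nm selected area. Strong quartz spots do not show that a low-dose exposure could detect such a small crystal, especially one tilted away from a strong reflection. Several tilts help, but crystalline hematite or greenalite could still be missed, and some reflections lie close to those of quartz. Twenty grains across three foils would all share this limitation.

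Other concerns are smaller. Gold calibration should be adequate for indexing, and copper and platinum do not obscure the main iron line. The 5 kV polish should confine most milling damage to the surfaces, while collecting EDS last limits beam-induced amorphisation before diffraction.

What would make an absence of spots meaningful? A nanobeam excludes the quartz beside a buried grain but still crosses the quartz above and below it. Subtracting the matrix pattern is also unsafe, since electrons diffracted by both crystals produce additional spots. Crystalline quartz needs to be out of the beam path for diffraction as well as for chemistry.

Book the session with two changes. Thin some areas to about 30 nm so that grains span the foil, and take low-dose nanobeam patterns from those grains alone, at several tilts before EDS. View any plates edge-on, seeking both greenalite's 7.2 Å basal spacing and its roughly 23 Å superlattice. Only a halo from the grain itself, present from the first exposure without reflections, would support an amorphous phase. Until then, the structure is undetermined and says nothing about a gel precursor.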